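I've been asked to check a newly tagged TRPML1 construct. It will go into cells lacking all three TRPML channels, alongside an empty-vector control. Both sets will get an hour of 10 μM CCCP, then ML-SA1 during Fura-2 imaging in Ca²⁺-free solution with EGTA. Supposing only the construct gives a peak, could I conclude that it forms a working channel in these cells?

Entry from the bath can't fake internal release, since there is no Ca²⁺ outside.

I do notice that the pretreatment acts on the very pathway I'm reading. An outlet made easier to open can give a stronger burst from a smaller supply, which misleads anyone treating the burst as a quantity. Oxidants from CCCP do this to TRPML1: even with overexpression, the ML-SA1 peak can grow while the GPN measure of the store shrinks, probably because the channel stays active and leaks.

That may well happen here. But my question is yes or no, and sensitization needs a functioning channel to act on. The empty-vector cells get the same CCCP, so a peak confined to the construct depends on the construct. I'll run the two sets as planned and, given that result, report a working channel.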